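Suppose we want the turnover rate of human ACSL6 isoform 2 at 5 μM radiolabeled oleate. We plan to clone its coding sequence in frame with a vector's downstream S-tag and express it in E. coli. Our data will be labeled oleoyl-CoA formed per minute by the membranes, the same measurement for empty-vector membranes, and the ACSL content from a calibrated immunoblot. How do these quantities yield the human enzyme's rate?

The downstream S-tag adds residues to the C-terminus, and that fusion is roughly tenfold less active here than an N-terminal hexahistidine version. To see why normalization cannot repair this, write the measured rate as

v = b + E × k × f,

where b is background, E is the amount of enzyme, k is native turnover at this oleate concentration and f is the construct's relative activity. Subtracting background and dividing by enzyme gives

r = (v − b)/E = k × f.

The tag's effect survives both operations. For untagged enzyme, f = 1, so

f = r(tagged)/r(untagged).

We cannot assume a value for f. Results differ between labs, and even the N-tagged form is not established as native.

We therefore tag the N-terminus with hexahistidine, leave the C-terminus unextended and express an untagged reference separately. We measure E with the same anti-ACSL antibody for both and require untagged activity clearly above background. The ratio detects a tag effect without explaining it. If f is consistent with one across three independent preparations, we use the tagged rate. Otherwise, we report the untagged rate.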